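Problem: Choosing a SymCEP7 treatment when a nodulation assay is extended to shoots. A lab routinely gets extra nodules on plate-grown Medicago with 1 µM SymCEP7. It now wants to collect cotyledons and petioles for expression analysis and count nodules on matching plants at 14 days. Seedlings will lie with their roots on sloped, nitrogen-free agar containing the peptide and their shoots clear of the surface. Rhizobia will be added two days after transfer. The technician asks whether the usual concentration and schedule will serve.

Keep the concentration at 1 µM and keep the two-day pretreatment. The peptide is in the agar and enters through the roots, just as it does in the routine assay. Harvesting shoot tissue does not change how much peptide reaches it.

The dose needs recalibrating when peptide is placed directly on the shoot. That route bypasses the root endodermis, which probably explains why much less is needed. On Medicago petioles, 10 pM to 10 nM promotes nodulation, whereas 1 µM gives fewer and later nodules. Nothing is applied to the petioles here, so that reversal is no reason to dilute. Dropping to 10 nM would lose the effect, because roots do not respond with extra nodules at that concentration.

Pour peptide plates and water control plates as usual. Transfer the seedlings, allow at least 48 hours for peptide to reach the root vasculature, and inoculate. Collect the shoot samples, count nodules on the matching plants at 14 days, and compare with the controls. Expect the usual increase.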